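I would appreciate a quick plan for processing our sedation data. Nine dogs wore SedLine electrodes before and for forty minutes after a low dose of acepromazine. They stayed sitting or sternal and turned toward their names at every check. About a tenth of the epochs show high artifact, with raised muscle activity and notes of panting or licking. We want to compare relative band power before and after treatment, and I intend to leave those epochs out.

Your intended exclusion is sound. Flagged epochs need protecting when deep anesthesia produces heavy suppression, which SedLine sometimes reports as artifact despite the dog being still. The little that is known suggests this can push artifact above awake levels with sevoflurane, while isoflurane and propofol can inexplicably suppress heavily with few flags. Such recordings require a look at raw EEG, suppression ratio and muscle activity before any are discarded.

Your dogs held themselves upright and responded to their names, which is incompatible with that depth. Panting and licking account for the flags, so standard processing applies.

1. Fix a rejection threshold before looking at treatment effects, and use it for both periods.
2. Discard the contaminated epochs, along with those spanning the name checks.
3. Calculate relative power as the power in each band divided by total power across your analysis range.
4. Average within each dog and period, then analyze the paired differences.
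5. Report the proportion retained in each period, since the dogs may have fidgeted more before sedation.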